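On a quick reading, I'd have taken salt-free soil fractions for the most trustworthy ones. But rinsing the heavy fraction after density separation strips out organic carbon, probably as particles disperse and organic matter dissolves. The sample passes the cleanliness test while its carbon reads low.

My other reading was on brain scans. After bad frames are cut, connectivity can look independent of average motion yet depend on how much data each person lost. The common thread is logical: success gets judged by something that doesn't measure the discard.

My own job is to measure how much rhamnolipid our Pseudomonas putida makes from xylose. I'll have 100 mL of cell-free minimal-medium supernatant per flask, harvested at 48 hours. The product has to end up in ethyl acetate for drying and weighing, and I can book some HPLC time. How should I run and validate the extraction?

My instinct is to add plenty of acid and confirm that the water is empty. That would be my version of the salt test or the motion average. My discard would be the interphase between the liquids, probably proteins with rhamnolipid caught among them. I could see over 98% removal, collect perhaps half, and wrongly write off xylose.

Unlike the soil rinse, acidification can't just be dropped. The interphase is heavy at pH 8 as well as at pH 1, and slight near 3. I'll save an aliquot, set pH 3.0, add one volume of solvent per five of supernatant, shake for half an hour and centrifuge. Then I'll record both phase volumes and spend my HPLC time on the aliquot and both phases. The recovery I quote will be the mass in the solvent over the starting mass.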